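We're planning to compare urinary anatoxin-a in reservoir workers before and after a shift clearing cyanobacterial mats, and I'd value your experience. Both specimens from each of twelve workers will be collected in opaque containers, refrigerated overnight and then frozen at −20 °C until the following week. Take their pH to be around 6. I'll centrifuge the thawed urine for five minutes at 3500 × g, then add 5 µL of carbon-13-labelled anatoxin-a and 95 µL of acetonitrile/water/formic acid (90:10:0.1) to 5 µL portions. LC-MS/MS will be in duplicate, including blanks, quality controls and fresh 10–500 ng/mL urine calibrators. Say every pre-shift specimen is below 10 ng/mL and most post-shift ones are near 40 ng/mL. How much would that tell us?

My first thought is whether the toxin survives until the label goes in, since earlier losses go uncorrected. Anatoxin-a degrades mainly in light and alkali. Opaque containers, pH 6, refrigeration and a week frozen with one thaw should cost little, and any loss would understate the post-shift level. To manufacture the contrast, storage would have to destroy over three quarters of the toxin in pre-shift specimens alone, which is implausible.

At this pH it is a small, water-soluble cation, so I expect little on the plastic or in the pellet. Formic acid keeps it protonated, while acetonitrile precipitates protein and some salts. The carbon-13 label doesn't exchange, and tracks subsequent losses and ion suppression. The 21-fold dilution leaves about 2 ng/mL, which is workable, and applies equally to the calibrators.

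The urine itself brings abundant phenylalanine, which shares the toxin's nominal mass and some fragments. Could concentrated post-shift urine mimic exposure? Phenylalanine would have to co-elute and rise more than fourfold in most workers, and it should then also show in blank urine and some pre-shift specimens. That seems unlikely, and retention time and ion ratios matching the standard would settle it. Mat debris could also enter the cup from hands or clothing, but similar contamination across most workers is unlikely with washing before collection.

I would read your result as good evidence that most workers absorbed anatoxin-a during the shift, with urinary concentrations rising at least roughly fourfold. It would not establish dose, route or harm, and pre-shift values should be reported as below 10 ng/mL, since they may not be zero.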